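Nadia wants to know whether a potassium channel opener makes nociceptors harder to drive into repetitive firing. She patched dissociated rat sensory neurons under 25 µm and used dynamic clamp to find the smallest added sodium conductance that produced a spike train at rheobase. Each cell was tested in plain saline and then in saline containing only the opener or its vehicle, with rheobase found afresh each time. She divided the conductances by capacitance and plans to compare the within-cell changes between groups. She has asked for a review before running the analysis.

Nadia's choice of cells is sound, and she should run the analysis as planned.

Small neurons can be a poor choice for this measurement when the question is whether inflammatory mediators lower the threshold, or whether a drug prevents that fall. They already sit close to repetitive firing, so their threshold has little room to drop. Limited evidence favours medium–large neurons for that purpose, since they start higher and fall several times further.

Her bath, however, contains no inflammatory mediators. She is asking whether a drug raises the threshold from its ordinary baseline, and a low starting value places no limit on a rise. Moving to larger neurons would only take her away from the population she cares about.

For each cell, she should subtract the baseline value from the value during treatment, in nS/pF. She should then compare opener with vehicle, accounting for baseline, and report the difference with its confidence interval. The vehicle group covers drift during recording, and she has already allowed for any change in rheobase.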